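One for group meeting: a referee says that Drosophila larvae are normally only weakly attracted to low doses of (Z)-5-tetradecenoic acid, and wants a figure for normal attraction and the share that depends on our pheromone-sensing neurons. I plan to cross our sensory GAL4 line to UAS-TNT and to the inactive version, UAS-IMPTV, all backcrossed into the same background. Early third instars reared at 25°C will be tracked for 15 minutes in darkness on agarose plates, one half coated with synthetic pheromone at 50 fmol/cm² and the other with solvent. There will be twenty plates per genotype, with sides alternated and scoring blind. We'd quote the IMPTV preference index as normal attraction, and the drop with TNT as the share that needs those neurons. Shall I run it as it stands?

We are asking the IMPTV larvae to do two jobs, serving as the control for silencing and standing in for a normal larva, so let's see whether they can do both. The plate assay itself looks sound. Darkness removes light cues, alternating sides handles a fixed bias in the rig, and the solvent half covers the coating procedure. Stage, temperature and background are matched, and twenty plates scored blind is reasonable as long as we treat the plate as the replicate. A low dose is appropriate because that is what the referee asked about.

For silencing, IMPTV is a sensible partner, since both groups carry the driver and express nearly the same protein. But compared with a normal larva, an IMPTV animal has two transgene insertions and makes GAL4 and a foreign protein in the very neurons we are testing. Being unable to cleave synaptobrevin doesn't guarantee that it leaves their behaviour untouched, and backcrossing removes none of those differences. We have no evidence that attraction is altered, but this design could not tell us. If it were shifted either way, we would misquote the very number in dispute and also use it as the denominator for our share.

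TNT has a related weakness. Its insertion, or any leaky expression without GAL4, could affect crawling or sensing elsewhere, and IMPTV would not reproduce the effects of leaked active toxin. Tracking will reveal gross sluggishness, but a subtler defect could be credited to our neurons.

So let's run it with nontransgenic larvae of the same background and UAS-TNT larvae without the driver, interleaved on the same days. We quote the nontransgenic index as normal attraction. If both transgenic controls agree with it, we report the fractional drop with TNT and its confidence interval; otherwise we report the separate indices without claiming a single share. I'm confident the extra plates are worthwhile, although the controls may well agree.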